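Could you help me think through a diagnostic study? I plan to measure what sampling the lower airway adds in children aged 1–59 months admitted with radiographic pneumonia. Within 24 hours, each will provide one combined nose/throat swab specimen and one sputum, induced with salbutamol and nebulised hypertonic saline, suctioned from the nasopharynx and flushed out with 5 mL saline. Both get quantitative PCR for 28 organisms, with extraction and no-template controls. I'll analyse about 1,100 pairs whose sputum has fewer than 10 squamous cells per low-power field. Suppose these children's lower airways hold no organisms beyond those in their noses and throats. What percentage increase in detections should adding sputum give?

My first thought is that no new organisms should mean no new detections, but that requires the swab to find everything in the nose and throat. It samples a small patch, and organisms near the PCR detection limit will turn up in one specimen and be missed in another.

So what does the sputum procedure collect? Hypertonic saline loosens upper airway secretions too, and salbutamol helps mucus clearance. The catheter then aspirates from the nasopharynx, giving me a second, possibly richer, upper airway sample. Few squamous cells argue against saliva, but nasopharyngeal mucus can pass that filter. The 5 mL flush dilutes the specimen, but also recovers mucus from the tubing, and dilution cannot erase anything the swab already found. Contaminated saline or tubing would escape my laboratory controls, although sterile disposables should make that minor.

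How large is the resampling effect? If each specimen independently detects 80% of what is present, two detect 96%, a 20% relative gain. At 90% sensitivity the gain is 10%, and at 70% it is 30%. Correlated misses would reduce these figures, while better recovery by suction would raise them.

I would therefore expect roughly 10–30% more detections even with nothing extra in the lower airway, though the exact baseline needs measuring. In at least a subset, I would collect a nasopharyngeal aspirate before induction, using the same catheter type and flush. Only the gain from sputum beyond the gain from that aspirate could reasonably be credited to the lower airway.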